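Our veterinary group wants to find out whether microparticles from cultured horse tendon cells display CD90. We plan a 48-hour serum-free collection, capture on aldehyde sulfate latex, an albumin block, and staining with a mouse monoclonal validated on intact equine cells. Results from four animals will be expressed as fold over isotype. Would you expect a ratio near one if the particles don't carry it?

That ratio has one reagent on top and another underneath. Background cancels only if both stick equally to the material being tested, and good behaviour on a different material doesn't guarantee that. When the upper reagent is stickier, the ratio exceeds one with nothing there to recognise.

Your monoclonal's validation covers whole cells, whereas it will now meet shed membranes and latex. Binding to either could lead you to list CD90 as a tendon particle marker in all four horses. CD90 antibodies can stain antigen-free microparticles above isotype and particle-free controls, though for your clone and species this remains a suspicion.

To settle it, find equine cells that you can confirm lack CD90, preferably two types, and collect their microparticles in just the same way. Stain equal amounts with the same conjugate and concentration. Subtract their fluorescence from that of the tendon particles, and believe only a difference consistently greater than the variation among negative preparations.

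Check the latex separately by staining blocked beads alone, because albumin may not protect it. Should that signal persist, try staining and washing the particles before they go onto the beads, still running the CD90-negative particles beside them.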